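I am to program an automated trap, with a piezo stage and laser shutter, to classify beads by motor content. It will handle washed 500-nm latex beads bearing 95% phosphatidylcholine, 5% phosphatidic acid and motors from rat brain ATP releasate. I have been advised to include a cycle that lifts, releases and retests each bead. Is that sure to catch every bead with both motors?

No. The cycle works, but a bead that fails to reverse may still carry both. These beads usually pull one way throughout a placement, and about half reveal the opposite activity on one retest, so omitting it would misclassify many.

My script will record direction, lift the bead clear of microtubule and coverslip, close the shutter briefly, recapture the same bead, and return it to the same microtubule after a few seconds. It will mark reversers as mixed, cycle the others several more times, and save their directions with their placement counts.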